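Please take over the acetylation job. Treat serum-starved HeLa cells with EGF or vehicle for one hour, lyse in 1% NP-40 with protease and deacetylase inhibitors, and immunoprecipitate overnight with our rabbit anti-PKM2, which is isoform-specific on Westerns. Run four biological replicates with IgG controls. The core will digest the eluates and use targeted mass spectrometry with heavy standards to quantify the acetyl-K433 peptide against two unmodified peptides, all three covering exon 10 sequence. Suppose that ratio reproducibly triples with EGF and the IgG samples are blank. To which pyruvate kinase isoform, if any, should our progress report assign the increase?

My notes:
The assignment depends on what identifies the molecule carrying the acetyl group. The antibody alone won't do that for me. Specificity on a denatured blot needn't hold in a native pulldown, and PKM1 can form mixed tetramers with PKM2, so even a perfect antibody could bring some down. Blank IgG samples wouldn't exclude either possibility.

But the measurement has its own specificity. PKM1 and PKM2 arise by mutually exclusive splicing, with exon 9 in M1 and exon 10 in M2. All three peptides cover exon 10 sequence, and K433 itself belongs to that segment. Any PKM1 on the beads contributes to neither numerator nor denominator. The liver and red cell isoforms come from another gene and give different peptides, which precursor mass, fragments and coelution with the heavy standards will distinguish.

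Could EGF move the ratio by changing something else? More PKM2, or better recovery, would raise all three peptides together and cancel. A new phosphorylation on a reference peptide would lower its unmodified signal, but tripling the ratio that way would require losing about two thirds of both references. That is implausible for such an abundant enzyme after an hour of growth factor. Acetylation blocks trypsin at K433, but the resulting longer peptide is simply the species the core targets in both arms.

EGF can also send some PKM2 to the nucleus or alter its oligomeric state, so NP-40 and the antibody might sample slightly different pools in treated and vehicle cells. That could shade the size of the change relative to the whole cell. It cannot turn an exon 10 peptide into evidence for another isoform, which is what I've been asked to decide.

I'm very confident of the identity, and I'll run the job as specified. If the result comes out as supposed, the report will assign it to PKM2, stating that EGF increased relative K433 acetylation about threefold in immunoprecipitated PKM2.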